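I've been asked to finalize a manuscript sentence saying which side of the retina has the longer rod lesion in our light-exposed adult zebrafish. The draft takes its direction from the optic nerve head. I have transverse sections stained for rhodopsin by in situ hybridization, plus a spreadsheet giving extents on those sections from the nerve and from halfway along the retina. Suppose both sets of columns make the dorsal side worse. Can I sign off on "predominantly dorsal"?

The optic nerve head lies in the ventral half of a transverse section, so a stretch of retina is dorsal to the nerve while still belonging to the ventral half. Any damage there changes sides when the divider changes, and normalizing the lengths won't undo that.

This matters in pigmented adults three days after 30 minutes of intense, diffuse, UV-containing light. Counts beside the nerve show rod loss only dorsally, yet the central rod lesion is mostly ventral when measured from the arc midpoint. The likely explanation is that most of the band falls between the two landmarks.

What would I need to do to find out whether the divider decides our answer?

First, I would take sections containing the nerve and mark the rod lesion borders once, with a fixed threshold such as at least a 50% reduction in rhodopsin signal. Next, I would trace the whole arc from margin to margin and locate half its length. Then I would calculate dorsal and ventral extent from the nerve, and again from the midpoint, expressing the midpoint distances as percentages of the half arc. Finally, I would see whether the worse side changed.

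But that comparison is already in the spreadsheet. The sections are the same, the quantity is lesion extent in both sets of columns, and dorsal comes out worse each time. Whatever lies between our two landmarks isn't enough to turn the answer around. The nerve-based direction therefore stands for this material, and retracing the slides would only repeat finished work.

The sentence is about how far the rod lesion extends, which is exactly what was measured. I'll keep "predominantly dorsal," mention that the midpoint gives the same direction, and send the paragraph back approved.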